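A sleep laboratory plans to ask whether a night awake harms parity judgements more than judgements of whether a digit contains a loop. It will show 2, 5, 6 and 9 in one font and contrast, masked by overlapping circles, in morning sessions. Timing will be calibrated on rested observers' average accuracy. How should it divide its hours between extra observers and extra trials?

Model answer: Replication can't be planned until we know whether both scores measure only what is intended. A second contributor that differs between conditions creates a bias which averaging preserves. A microscope that senses height with a hovering pipette, for example, reads strongly charged surfaces too low, even when scans at opposite voltages are averaged.

Here circles may conceal 6 and 9 best. Answering "loop" when nothing is seen would then support the loop score, while parity, which separates them, gets no help. If tiredness increases unseen trials, shape could look selectively spared. This is a suspicion, but more data would only make such an error more precise.

The first hours should therefore go to equalising detection, which a shared mask doesn't guarantee. Run present/absent trials, half blank, across a range of mask delays. Calculate d′ for each observer and digit, adjust individual contrasts, and retest. Reserve a detection block in both rested and sleepless sessions to check that the match holds. Then divide the remaining hours using variability measured with the adjusted digits.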